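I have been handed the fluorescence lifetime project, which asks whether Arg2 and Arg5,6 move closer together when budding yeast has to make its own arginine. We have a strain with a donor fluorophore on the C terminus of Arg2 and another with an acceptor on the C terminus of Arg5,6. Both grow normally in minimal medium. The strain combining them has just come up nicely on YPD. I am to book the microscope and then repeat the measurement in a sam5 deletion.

Before booking, I need to see growth without arginine, which YPD supplies. These two individually harmless tags can together cause auxotrophy. Cleavage of Arg5,6 should leave Arg2's partner, the kinase, untagged, but the pair can fail anyway, so known contacts cannot reassure me. I'll spot washed tenfold dilutions of untagged, single-tagged and double-tagged cells on YPD and on minimal medium with and without 1 mM arginine. Deleting SAM5 can change which pair fails, so that background gets its own set. If only the double needs arginine, I'll move a tag and retest.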